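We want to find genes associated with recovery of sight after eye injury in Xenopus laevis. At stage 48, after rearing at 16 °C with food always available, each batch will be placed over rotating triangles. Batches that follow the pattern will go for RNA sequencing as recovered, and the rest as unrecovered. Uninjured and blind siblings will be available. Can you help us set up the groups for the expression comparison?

A direction score says something about sight only when the tadpole swims, and satiated tadpoles in this test often swim too little to be scored. That is working knowledge rather than a controlled finding, but it matters here because a quiet batch with good vision could be sequenced as unrecovered.

Remove food from every batch, including both controls, 24 hours before testing. This duration works, although it may not be the best one.

Use three to five animals per 15 cm dish of 0.1× Marc's Modified Ringer's solution, with triangles circling the outer region at 18 degrees per second. Score clockwise, counterclockwise or other at 15 minutes, reverse the pattern for another 15, score again and average. Expect about four in five sighted animals to go with the pattern, against roughly two in five blind ones.

Leave largely motionless batches unassigned. Sequence batches clearly above your blind baseline as recovered, and actively swimming batches near it as unrecovered, collecting both after the same time without food.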